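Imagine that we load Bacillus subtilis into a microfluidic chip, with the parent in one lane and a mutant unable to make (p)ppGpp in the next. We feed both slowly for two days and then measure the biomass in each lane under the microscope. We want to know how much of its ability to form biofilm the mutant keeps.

You could count whatever is there, but would it all be attached? You could wash first, but would you destroy something real? In larger plastic channels flushed after three days, comparable mutants of some Salmonella and E. coli strains leave only residual aggregates. We have changed the organism, the device and the age, so we have to look for ourselves.

Check first that the mutant grows in liquid and that complementation rescues biofilm. Use SYTO 9 and propidium iodide, one to five, to reveal filaments and dead cells, remembering that dead cells can stick.

Now comes the important step. At the feeding flow, film marked fields in both lanes briefly and take z-stacks. Give both the same much faster flush, sparing the parent's structures, and record its rate and duration. Then image those fields again.

Whatever drifted was unattached. Whatever sat still and then vanished was easily dislodged. Only what stayed supports a partial defect. If mutant biomass divided by parent biomass holds steady, we skip flushing on our next chip. If it declines, we present both numbers.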